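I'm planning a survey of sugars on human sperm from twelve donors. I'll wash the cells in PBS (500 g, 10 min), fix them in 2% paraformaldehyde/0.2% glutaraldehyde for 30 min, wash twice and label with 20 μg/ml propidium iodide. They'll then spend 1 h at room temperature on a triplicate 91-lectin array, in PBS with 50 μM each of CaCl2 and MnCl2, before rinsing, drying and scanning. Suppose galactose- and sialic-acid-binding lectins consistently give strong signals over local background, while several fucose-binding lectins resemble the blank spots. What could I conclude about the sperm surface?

Each spot reports how many stained sperm its lectin retains, so signal reflects accessible sugar. Could fixation have created the pattern? Aldehydes react mainly with protein amino groups, leaving galactose, sialic acid and fucose essentially unchanged. Cross-linking may shift some intensities, but it is unlikely to hide fucose from several lectins while sparing the other sugars, which often sit on the same chains. General stickiness from residual aldehyde would also have held cells on the fucose-binding spots, so fixation is a poor explanation.

Lectins differ in affinity and in activity after printing, so brightness won't translate into relative sugar amounts, and a blank spot means only that binding was too weak to hold cells through the rinse.

You could conclude that washed sperm from these donors consistently display accessible galactose-containing and sialylated glycans, as expected of a sialic-acid-rich coat, while the fucosylated structures those lectins recognise are not detectably exposed in this assay.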